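Isotope tracing is meant to show whether a nutrient drives production of a metabolite. But in mice lacking the usual pathway, ring-labelled nicotinic acid can raise the coenzyme NAD+ without labelling it, probably because an enzyme swaps the ring along the way. Counting label misses the response.

In general, a method overlooks whatever fails to meet its added condition.

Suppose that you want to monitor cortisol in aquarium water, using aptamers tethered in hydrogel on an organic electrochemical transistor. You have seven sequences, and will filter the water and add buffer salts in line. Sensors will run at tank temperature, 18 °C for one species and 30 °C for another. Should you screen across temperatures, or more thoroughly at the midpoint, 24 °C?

This signal also comes with a condition attached.

| Part | Tracer | Transistor |
|---|---|---|
| Event sought | NAD+ production | Binding of neutral cortisol |
| Added condition | Ring is retained | Probably, DNA changes shape |
| Missed case | Unlabelled product | Strand already in binding shape |
| False verdict | No response | Useless aptamer |

Temperature can silence an aptamer that still binds. It can also flip the signal, which has no counterpart in the tracer, so the midpoint may represent neither tank.

Screen across temperatures, including 18 and 30 °C, in buffered tank water, with triplicates and a nonbinding strand. Keep dose-dependent responders of either sign, and measure direction and calibration separately for each tank, using different aptamers if necessary.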